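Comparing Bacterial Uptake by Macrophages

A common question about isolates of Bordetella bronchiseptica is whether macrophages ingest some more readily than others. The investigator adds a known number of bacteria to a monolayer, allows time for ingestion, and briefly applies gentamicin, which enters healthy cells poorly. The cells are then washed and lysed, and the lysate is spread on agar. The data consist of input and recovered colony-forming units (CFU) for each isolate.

The comparison depends chiefly on how thoroughly external bacteria are killed. As little as one bacterium in ten thousand may be recovered from inside cells, so a treatment that spares one in a thousand can overwhelm the signal. The 100 µg/mL customary for enteric organisms may be inadequate in a 30-minute exposure, which can demand ten times as much.

Take 1 mg/mL as a provisional dose, since its generality is uncertain. For every isolate, expose a complete inoculum in cell-free medium to twofold steps from 0.25 to 2 mg/mL for 30 minutes at 37 °C. Remove the drug by washing and plate the entire suspension. The working dose is the lowest that consistently yields no growth.

Macrophages must also remain intact, because necrotic cells admit antibiotic and make uptake look low. Add cytotoxic isolates without centrifugation, at roughly 100 per cell for one hour. After antibiotic treatment, lactate dehydrogenase above uninfected levels calls for a lighter or shorter infection. Finally, wash, lyse with 0.5% Triton X-100, and report 100 × recovered CFU / input CFU.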